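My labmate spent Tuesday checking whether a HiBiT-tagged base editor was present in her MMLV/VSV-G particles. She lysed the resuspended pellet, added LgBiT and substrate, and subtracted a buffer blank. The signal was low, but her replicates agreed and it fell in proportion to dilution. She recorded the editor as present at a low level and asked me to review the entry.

The entry is premature. Tag-free particles can also give reproducible light that dilutes linearly, and buffer cannot reveal it. She needs about three separate preparations made identically with untagged editor, read beside hers at equal p30 input within the linear range. Their mean is the value to subtract, and three times their standard deviation is the margin the difference must clear. Below that margin, the entry should say "undetected above particle background." Just above it, she should seek confirmation by blotting for the editor.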